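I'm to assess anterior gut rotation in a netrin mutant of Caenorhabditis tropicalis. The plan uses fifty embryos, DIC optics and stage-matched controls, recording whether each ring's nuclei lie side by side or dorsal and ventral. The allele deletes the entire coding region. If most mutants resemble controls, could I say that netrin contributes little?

Residual gene activity isn't a concern, with the coding region gone. What bothers me is accepting a sign of progress as proof of completion, since anything that fails beyond that sign goes uncounted. Malaria cysts in a mosquito's gut overstate infectiousness in hot conditions, when many infections never reach the salivary glands.

My nuclei could be just as optimistic about the cells around them. In C. elegans, unrotated rings can have dorsal and ventral nuclei, so a nearly universal defect appears slight. That's only a suspicion in this species, but I might dismiss a gene that rotation depends on.

Before concluding anything, I'll image labelled membranes, find the normal timing and direction in controls, and reslice each ring transversely. Both boundaries must have travelled the same way from the dorsal and ventral midlines. I'll also follow the left and right cells from before rotation, trying eight-minute intervals, to identify reversals.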